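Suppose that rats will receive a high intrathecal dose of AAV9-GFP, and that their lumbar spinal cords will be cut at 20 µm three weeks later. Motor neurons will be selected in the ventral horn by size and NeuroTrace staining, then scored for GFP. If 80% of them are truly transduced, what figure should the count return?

The tempting answer is 80%, but it assumes that the treatment leaves the means of recognition untouched. Cells under strain can lose their usual markers, and selection then favours the least affected. A similar pattern occurs in microglia that develop without the actin regulator Arp2/3: for unknown reasons, a strongly altered subset loses much of the surface protein used to select them.

Here the marker is NeuroTrace, and any strain should fall mainly on transduced cells. The count would then run low. If a quarter of the positives were missed, purely as an illustration, each 100 neurons would yield 60 positives among 80 counted, or 75%, with no warning of injury.

For rat motor neurons this remains a suspicion. It comes from mouse sensory ganglia, where high-dose intrathecal AAV9-GFP leaves some intensely green neurons without NeuroTrace and others replaced by satellite cell nodules. To settle it, inspect the GFP channel after blinded outlining, and add unselected positives with motor neuron shape and a nucleus to both counts. Score adjacent hematoxylin and eosin sections blind, including the dorsal root ganglia, where the satellite cells lie. Accept the original figure if almost nothing is added and the tissue is healthy.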